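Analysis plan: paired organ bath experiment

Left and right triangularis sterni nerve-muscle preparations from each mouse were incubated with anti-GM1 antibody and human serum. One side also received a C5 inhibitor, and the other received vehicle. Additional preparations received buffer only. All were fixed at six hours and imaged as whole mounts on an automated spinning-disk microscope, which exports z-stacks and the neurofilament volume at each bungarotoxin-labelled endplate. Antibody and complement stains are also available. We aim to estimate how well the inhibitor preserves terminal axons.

Use the percentage of terminals with normal, continuous branching as the primary outcome, and count fragmented terminals as injured. This soon after complement attack, neurofilament can fall into pieces that remain at the junction and still bind the stain. The software adds those pieces into its volume estimate, so both sides could return similar values even if the inhibitor works well.

1. Examine pilot injured and buffer-only tissue at six hours to establish whether neurofilament fragments or clears. Assemble reference images and lock the criteria before comparing treatments.
2. Conceal treatment and pairing. Mark at least 100 endplates per preparation from the bungarotoxin channel, so that axon appearance cannot influence sampling.
3. Assign each terminal by eye. Normal means continuous, well-defined branches. Fragmented means disconnected segments or puncta, regardless of volume or brightness. Absent means no staining above background.
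4. Inspect individual optical planes, since projections can hide gaps. Let the buffer-only tissue define acceptable irregularity.
5. Calculate 100 × normal / (normal + fragmented + absent) for each side. Analyse the inhibitor-minus-vehicle difference, with each mouse contributing one pair.
6. Present all three proportions, with volume, intensity and coverage as secondary outcomes.
7. Verify that nearly all buffer-only terminals score normal, that another blinded observer agrees, and that both sides bound similar amounts of anti-GM1.
8. Relate the scores to C3c and membrane attack complex deposition. Breathing cannot be assessed in isolated tissue, so that functional check is unavailable.

Support for this approach is narrow and comes from diaphragm sections, which makes the pilot essential for these whole mounts. If injury clears the stain, the exported volume will be adequate. Repeat the pilot after any change of antibody, strain, dose or incubation time. Interpret fragmentation as cytoskeletal injury, without inferring permanent denervation.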